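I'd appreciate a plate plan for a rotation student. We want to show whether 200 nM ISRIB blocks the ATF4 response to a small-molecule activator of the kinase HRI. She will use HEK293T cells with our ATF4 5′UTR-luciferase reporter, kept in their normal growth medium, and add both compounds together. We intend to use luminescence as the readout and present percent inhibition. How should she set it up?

She can do this with luminescence as you propose. I would ask for an ATF4 blot if she were withdrawing cysteine and methionine, since ISRIB then silences the reporter response with some induced protein left over. Her cells stay fed, however, and the stimulus is an HRI activator. In HEK293T cells under that treatment, 200 nM ISRIB blocks endogenous ATF4 as well, and the reporter reflects it correctly.

1. Seed equal numbers of cells for triplicate wells of solvent, ISRIB, activator, and activator plus ISRIB. Leave a few wells without cells as blanks.
2. Match the solvent across the plate, and read every well after the same incubation.
3. Subtract the blanks and confirm that the activator clearly raises the signal.
4. Calculate the rise without ISRIB as activator minus solvent, and the rise with ISRIB as the combination minus ISRIB alone.
5. Calculate percent inhibition as 100 × (1 − rise with ISRIB ÷ rise without ISRIB).

Have her repeat the plate with independent cultures and present those values as the result.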